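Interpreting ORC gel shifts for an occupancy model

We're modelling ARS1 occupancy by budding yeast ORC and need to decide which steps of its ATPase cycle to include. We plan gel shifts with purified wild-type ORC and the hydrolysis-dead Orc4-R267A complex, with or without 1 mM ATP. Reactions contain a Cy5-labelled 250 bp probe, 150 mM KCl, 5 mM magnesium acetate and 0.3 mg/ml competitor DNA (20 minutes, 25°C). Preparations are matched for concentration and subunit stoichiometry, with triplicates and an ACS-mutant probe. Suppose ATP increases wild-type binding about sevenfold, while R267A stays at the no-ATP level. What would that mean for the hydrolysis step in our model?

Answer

The tempting reading is that a complex which cannot hydrolyse ATP cannot bind, so hydrolysis must precede occupancy. That only follows if losing hydrolysis is the sole relevant difference between your two preparations, so consider what else could produce those lanes.

Unequal protein or a missing subunit is covered by your matching, and the ACS-mutant probe will show whether the sevenfold gain is origin specific. Nor is magnesium depletion a concern, since 1 mM ATP leaves roughly 4 mM free in both reactions. A hydrolysis-dead complex might carry ATP through purification and so ignore added nucleotide, but that should raise its baseline binding, whereas yours would be stuck low.

The mutation itself is harder to dismiss. R267 is the arginine finger that Orc4 contributes to the Orc1 ATP site, so it sits at a subunit interface beside the gamma phosphate. Removing it could weaken nucleotide binding or the conformational response to it, particularly against 150 mM KCl and competitor. The preparation could also be largely inactive despite containing all six subunits. Either would give your result, and triplicates would faithfully reproduce it.

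That matters because origin recognition by yeast ORC is understood to need ATP bound to Orc1, with origin DNA actually suppressing hydrolysis. A complex defective only in hydrolysis should therefore shift the probe well, and R267A would normally be expected to. Its failure would make me suspect that preparation or those conditions before revising the mechanism.

I would model occupancy as dependent on ATP binding, with no obligatory hydrolysis step before DNA association, and add one comparison: wild-type ORC with 1 mM ATPγS beside the ATP lanes. This slows hydrolysis greatly while leaving the protein unchanged. I am fairly confident it will support binding, which would point to an additional defect in your mutant sample. If it fails, the question reopens, although analogues can be imperfect mimics. Neither outcome tells you whether hydrolysis affects release or turnover during helicase loading.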